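On galactose plates, which drive strong expression, yeast can be stopped by both a growth-inhibiting enzyme and its catalytic mutant. I would have taken that to mean catalysis doesn't matter. From my reading, though, the mutant probably retains a trace of activity, multiplied by its abundance.

Retinal recordings invite the same mistake. A light response survives drugs meant to block rod and cone pathways, so another pigment gets the credit, when some receptors probably just remain unblocked. Both inferences go "I disabled it, the effect stayed, so it wasn't responsible."

Now for my own job.

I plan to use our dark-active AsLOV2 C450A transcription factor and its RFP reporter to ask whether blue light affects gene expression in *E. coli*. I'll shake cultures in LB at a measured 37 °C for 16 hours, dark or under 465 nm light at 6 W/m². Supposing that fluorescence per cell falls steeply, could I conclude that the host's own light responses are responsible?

I'd be excluding a cause because it had been weakened, when enough input can make a weakened cause effective. C450A is my catalytic mutant, overnight light my galactose, and the host my other pigment. I could end up hunting a bacterial pathway for something my own construct does.

So no. These hybrids tolerate a short spell on the bench, but this exposure switches them off, probably through flavin photoreduction. A steep fall is expected without any host response. I'll use the insert-free factor for the real question, run C450A beside it, and define background with a factor-free strain. If only the hybrid falls, I'll attribute that to the insert. I'll pursue a host effect only if the insert-free output falls too.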